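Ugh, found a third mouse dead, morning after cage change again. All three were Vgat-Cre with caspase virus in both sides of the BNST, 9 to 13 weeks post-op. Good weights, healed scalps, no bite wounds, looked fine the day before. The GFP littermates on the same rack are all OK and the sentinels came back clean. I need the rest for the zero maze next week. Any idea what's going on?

My best bet is fatal seizures, triggered by cage change. Even on-target loss of BNST inhibitory neurons can cause epilepsy within one to two months, probably by disinhibiting the posterior basolateral amygdala, and new cages seem to provoke attacks. A stress-triggered arrhythmia is less likely, and healthy controls argue against infection or husbandry.

1. Call your vet today and report the deaths. Agree on humane endpoints and a rescue plan before more testing, since survivors may be affected too.
2. Record survivors and controls on infrared video now, including any necessary cage change and the night after. Look for forelimb clonus, rearing and falling, or wild running. Quiet video doesn't exclude seizures, so add EEG, ideally with ECG.
3. Refrigerate the carcass for necropsy today and fix the brain. Extended hindlimbs or a wet muzzle would support a terminal seizure. Check for lesion spread into the septum and basal forebrain, and lower the titer or volume next time if you find it.
4. Make changes gentler for both groups, using tunnel handling, transferring old nesting material, and working early so you can watch afterward.

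Run the zero maze only if monitoring and your vet support it, several days clear of a cage change, with padding underneath. The unfamiliar maze may itself provoke seizures, and ictal or postictal stillness can score as anxiety, so record video EEG through the transfer and test. Set exclusion rules beforehand, and report results with and without those periods. Afterward, stain for hippocampal ΔFosB and NPY, which can reveal recurrent seizures you missed.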